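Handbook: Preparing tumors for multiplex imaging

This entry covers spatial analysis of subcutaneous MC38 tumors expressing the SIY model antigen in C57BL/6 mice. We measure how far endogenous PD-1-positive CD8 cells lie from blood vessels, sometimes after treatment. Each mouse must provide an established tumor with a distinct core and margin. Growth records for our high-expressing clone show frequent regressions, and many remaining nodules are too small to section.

1. Inject 2.5–5 million cells and, on the same day, give 200 µg of depleting anti-CD8 intraperitoneally. This can yield tumors in all recipients, whereas extra cells alone remain exposed to early rejection.
2. Never redose, because the cells you will image must return. Continued antigen supply probably primes them as the antibody clears.
3. Verify depletion in blood after a few days and follow recovery weekly. Use a noncompeting staining antibody so that masked cells are not scored as absent.
4. Collect tissue at about three weeks, or later within humane endpoints if recovery lags. By then, expect sections rich in CD8 cells carrying exhaustion markers.
5. For treatment experiments, give undepleted mice the same therapy and compare CD103 on tumor-specific CD8 cells from a dissociated portion. Even a short interruption of immunity at implantation can abolish cures by anti-CTLA4 with radiation. Whether this happens when both begin three weeks after depletion is unknown.
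6. Pilot each new clone against an isotype control, comparing take, growth and cell distribution. Support comes from a single model, and normal positioning cannot be assumed.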